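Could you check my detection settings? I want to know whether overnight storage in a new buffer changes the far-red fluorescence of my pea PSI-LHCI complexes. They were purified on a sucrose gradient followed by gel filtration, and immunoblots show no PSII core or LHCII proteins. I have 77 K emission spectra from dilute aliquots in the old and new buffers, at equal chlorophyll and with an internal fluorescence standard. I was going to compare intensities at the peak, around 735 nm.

Your choice of 735 nm is fine. The peak becomes misleading when PSII is also emitting, as it is in a frozen leaf. Its broad tail then lies under the PSI band and extends past it, and one has to seek the lowest Fv/Fm, around 750 nm, and estimate the leftover PSII light by fitting. Your purified complexes contain no detectable PSII, so moving off the peak would only cost you signal.

Proceed as you intended.

1. Subtract the matching buffer blank from each spectrum and apply the same instrument correction throughout.
2. Normalise to the internal standard, having checked that it fluoresces equally in both buffers.
3. Average a narrow window around 735 nm and calculate the new-to-old ratio for each independent preparation. Report the mean with its uncertainty.
4. Overlay the full spectra, since a shifted peak or new emission near 680 nm could indicate detached antenna or loosened chlorophyll.

A further dilution that leaves the band shape unchanged will confirm that reabsorption is negligible.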